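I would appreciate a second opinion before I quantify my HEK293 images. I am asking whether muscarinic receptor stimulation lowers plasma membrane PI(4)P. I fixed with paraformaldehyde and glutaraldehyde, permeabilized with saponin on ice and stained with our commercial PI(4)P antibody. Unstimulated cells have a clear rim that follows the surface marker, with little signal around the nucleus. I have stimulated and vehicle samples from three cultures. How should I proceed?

Go ahead with the images you have. A bright rim with a faint Golgi region is the expected pattern for an antibody under these conditions, and the rim is the pool you care about.

I would read it differently had you used recombinant SNAP-P4C. After warm fixation with both aldehydes and staining in 0.5% saponin on ice, that probe should also label Golgi and endosomes, so blaming the detergent for their absence would be a mistake. With your antibody, the familiar compartment restriction does apply.

Draw masks from the surface marker channel, so that cells which lose lipid signal are still measured fairly. Subtract background from each cell's mean PI(4)P intensity, average the cells in each sample, and express the stimulated value relative to vehicle from the same culture. Treat the three cultures as your replicates. To check specificity, expose a fresh coverslip to 100 nM GSK-A1 for 30 minutes before fixation, which should dim the rim.

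Draw no conclusions about Golgi lipid here. If that becomes interesting, stain parallel coverslips using digitonin.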